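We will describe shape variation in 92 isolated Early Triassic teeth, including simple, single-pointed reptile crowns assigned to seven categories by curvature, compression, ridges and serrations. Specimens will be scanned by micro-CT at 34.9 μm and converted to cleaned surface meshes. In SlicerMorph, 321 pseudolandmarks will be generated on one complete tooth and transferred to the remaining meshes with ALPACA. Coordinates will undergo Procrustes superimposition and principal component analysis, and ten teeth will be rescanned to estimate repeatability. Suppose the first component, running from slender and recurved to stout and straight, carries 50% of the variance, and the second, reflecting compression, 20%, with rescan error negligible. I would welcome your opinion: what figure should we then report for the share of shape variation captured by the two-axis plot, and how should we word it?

The analysis responds to the positions of 321 points after location, orientation and size are removed. Those positions reflect both crown geometry and how the template was fitted, so template choice could influence the variance. Rescanning would not reveal this, because the same bias would recur. To overturn the result, however, misplacement would have to rival the differences between slender, stout and compressed crowns. Simple, single-pointed teeth are favorable material for registration, so a modest change in percentages is likelier than a different pattern. Without real shape structure, independent placement noise would put only a few percent on each axis, while gross fitting failures would tend to isolate outliers rather than produce these anatomical gradients.

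Fine ornament could also be hidden. On a crown a few millimeters tall, the points would lie roughly 0.2–0.3 mm apart, too sparse to represent fine serrations or ridges. This limits the description to overall form, and means that categories distinguished by ornament may overlap, but it leaves the calculation intact.

The figure to report is 70%, since the components are orthogonal and their variances add. Suitable wording would be: "The first two principal components accounted for 70% of the variance in Procrustes-aligned pseudolandmark coordinates describing overall tooth shape in 92 specimens. PC1 (50%) ranged from slender, recurved to stout, straight crowns, and PC2 (20%) reflected compression. Rescan error in ten teeth was negligible." The methods should identify the template and note that fine ornament was assessed separately.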